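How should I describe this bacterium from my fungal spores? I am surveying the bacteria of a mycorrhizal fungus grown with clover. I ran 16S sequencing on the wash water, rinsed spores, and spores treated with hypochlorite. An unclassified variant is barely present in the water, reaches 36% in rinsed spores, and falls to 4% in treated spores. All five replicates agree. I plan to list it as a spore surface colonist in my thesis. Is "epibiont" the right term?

That term claims more than you know. Write: "The variant was closely associated with spores (36% of reads after rinsing and 4% after hypochlorite), and its location is unresolved. Depletion is compatible with surface attachment, an intracellular bacterium with an extracellular stage, or loss of internal DNA during treatment."

A bacterium that really lives inside its host can fall that far. Your replicates do not settle it, because any of those causes would act on all five. The evidence for this is limited and comes from algae, and damage to internal DNA is only a proposal. Thick spore walls may behave differently, so check your own material.

Start by putting the variant in a phylogenetic tree. Obligately intracellular relatives would favor internal replication. Run 18S sequencing too, in case a protist on the spores is the real host. The deciding step is fluorescence in situ hybridization with a specific probe and an antisense control. View many spores in orthogonal confocal sections to see which side of the wall the signal occupies.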